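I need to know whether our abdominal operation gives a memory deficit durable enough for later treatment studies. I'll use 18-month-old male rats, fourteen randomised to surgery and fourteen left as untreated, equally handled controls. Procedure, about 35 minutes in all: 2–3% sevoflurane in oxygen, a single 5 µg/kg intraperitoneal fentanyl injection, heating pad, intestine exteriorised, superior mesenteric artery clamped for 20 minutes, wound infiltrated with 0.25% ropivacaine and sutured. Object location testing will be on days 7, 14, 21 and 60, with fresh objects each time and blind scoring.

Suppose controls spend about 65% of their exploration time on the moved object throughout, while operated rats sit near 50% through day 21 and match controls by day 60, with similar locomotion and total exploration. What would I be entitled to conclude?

If this result later proved misleading, the step your controls couldn't see would be the anaesthesia, since only operated rats receive it. Sevoflurane and fentanyl would have to abolish location preference for three weeks by themselves. Aged brains can be sensitive to anaesthetics, but 35 minutes at this concentration with warming and one small, short-acting opioid dose is a modest exposure. Gut ischaemia and reperfusion is a much likelier cause. Any drug contribution would also be part of the model you will use for treatment studies.

The other route to error is that sore or sick rats might simply fail to engage with the objects. Similar locomotion and total exploration argue against that, while the steady 65% in controls shows that the task still works on repeated testing.

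You can conclude that the procedure as a whole produces an object location memory deficit from day 7 through at least day 21, which is no longer detectable at day 60. That is durable enough for treatment studies with readouts in the first three weeks, though you cannot say when recovery occurs between days 21 and 60. You would need an anaesthesia-only group only to attribute the deficit specifically to the surgical injury.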